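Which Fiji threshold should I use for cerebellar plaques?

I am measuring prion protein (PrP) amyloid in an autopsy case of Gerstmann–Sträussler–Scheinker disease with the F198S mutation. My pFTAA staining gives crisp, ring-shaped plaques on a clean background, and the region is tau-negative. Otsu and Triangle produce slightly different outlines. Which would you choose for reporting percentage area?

Neither will help, because your PrP amyloid is probably in the holes. Although pFTAA labels A117V plaques, it can miss F198S cores and light their rims, probably amyloid-β (Aβ), even without tau. Evidence is limited, so check neighbouring sections with thioflavin S, a mid-region PrP antibody and an Aβ antibody. Run a dye-positive control and avoid formic acid on dye slides. Outline the thioflavin-positive, PrP-positive cores, excluding Aβ rims because thioflavin S stains those too. Then report 100 × confirmed core area / sampled tissue area.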